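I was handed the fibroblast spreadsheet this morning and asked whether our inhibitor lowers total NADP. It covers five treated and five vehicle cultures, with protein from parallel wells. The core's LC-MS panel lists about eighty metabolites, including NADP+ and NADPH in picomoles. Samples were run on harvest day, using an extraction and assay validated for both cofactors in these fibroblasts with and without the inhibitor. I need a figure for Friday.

Do I need new cultures first? I would if these were untargeted peaks from a generic extraction, where unequal cofactor losses or ion suppression can make a falling pool appear to rise. But this workflow was already validated for both forms, in our cells and under both conditions. Remeasurement is unnecessary, so I can use the numbers as supplied.

I will add NADP+ and NADPH for each culture, divide by protein, and plot the totals beside the individual forms. The treated-to-vehicle ratio and its confidence interval will answer the question.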